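A dish of mouse pancreatic stellate cells can pass the usual purity tests while holding many cells from the organ's surface lining. The intruders carry the accepted stellate markers and lack the markers of the expected contaminants, so their properties get credited to stellate cells.

Now consider the early chick retina. Neurofilament-M traditionally identifies ganglion cells, the neurons that connect eye to brain. But precursors of the other neuronal classes briefly make it too, and anyone counting stained cells finds too many ganglion cells.

In both cases, the rule for recognising a cell was settled before everything that could satisfy it had been examined. Keep that in mind as we move outdoors.

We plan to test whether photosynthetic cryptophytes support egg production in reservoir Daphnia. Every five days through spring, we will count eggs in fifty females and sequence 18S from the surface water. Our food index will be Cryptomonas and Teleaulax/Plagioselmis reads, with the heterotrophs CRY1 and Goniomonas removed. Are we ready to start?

Our genus names, like neurofilament-M, are being trusted to select one kind of cell. Our exclusions, like the pancreatic purity tests, catch only the intruders somebody anticipated. And cryptophytes without visible chloroplasts do appear to be classified among those photosynthetic genera. That placement is inferred from thin evidence, but such cells can dominate before the bloom. Our index could overstate early algal food, and we would credit algae with eggs that were made on a diet of heterotrophs.

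Can we just exclude another name? We don't know which sequences belong to these cells, so the food curve has to come from microscopy. Preserve an aliquot in Lugol's solution on every date. Count and measure chloroplast-bearing cryptophytes in settling chambers, multiply concentration by mean cell volume, and sum over taxa. In a second fixed aliquot, score cells labelled with a general cryptophyte probe for chloroplast fluorescence. Then relate egg production to plastidic biovolume, keeping aplastidic cells as a separate candidate food.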